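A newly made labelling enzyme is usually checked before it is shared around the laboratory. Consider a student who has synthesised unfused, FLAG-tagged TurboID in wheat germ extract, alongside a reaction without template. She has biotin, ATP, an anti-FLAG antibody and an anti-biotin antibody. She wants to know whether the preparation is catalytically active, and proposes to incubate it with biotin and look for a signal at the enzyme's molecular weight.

Her proposal is sound. A blot of the enzyme alone is informative whenever the active enzyme labels itself. That condition fails for unfused AirID, which gives no detectable band at its own size even when it works, and which must be tested on an acceptor-tagged protein or, as a bait fusion, on a known partner. This preparation is TurboID, which was evolved by selection for self-labelling, so the ordinary check applies.

1. Set aside a sample of the synthesis reaction in SDS sample buffer. It records any labelling that occurred during translation with biotin already in the extract.
2. Add biotin to 500 nM to the remainder, making sure ATP is present. Treat the no-template reaction identically.
3. Incubate at 26 °C, taking one hour as a starting time.
4. Stop the reactions by heating in sample buffer. Run equal volumes on duplicate gels with size markers, and transfer the proteins to membranes. Include a known biotinylated protein to check detection.
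5. Probe one membrane with anti-FLAG to confirm expression and locate TurboID, at roughly 35 kDa plus its tag.
6. Probe the other with anti-biotin. Block with BSA, since milk contains biotin.
7. Compare the lanes. Bands shared with the no-template reaction are endogenous biotinylated proteins and do not count.

A biotin band that matches the FLAG band and is absent from the no-template lane shows that the enzyme is active. Additional bands may appear because TurboID also labels proteins in the extract.

If the FLAG band and the detection control are clear but the enzyme remains unlabelled, take the result seriously. Repeat with fresh biotin and ATP, and remake the enzyme if the band is still missing. There is no need to add an AviTag substrate, which active TurboID may fail to label.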